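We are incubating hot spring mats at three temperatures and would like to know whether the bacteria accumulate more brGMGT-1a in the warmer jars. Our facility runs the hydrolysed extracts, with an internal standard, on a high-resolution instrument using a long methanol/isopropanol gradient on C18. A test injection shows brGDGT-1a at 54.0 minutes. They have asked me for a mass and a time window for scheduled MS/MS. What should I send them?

Most people would schedule a few minutes before 54.0, since bridged isoprenoid tetraethers elute early on C18. That would probably miss your compound, because brGMGT-1a tends to follow its unbridged partner closely. Expect twin maxima near 54.4 and 54.7 minutes.

Request m/z 1019.994 from about 53.5 to 56 minutes, moving the window if brGDGT-1a drifts. Keep full scans throughout, and fragment any other candidates too. Accept peaks in which loss of a complete alkyl chain is suppressed, as easy loss points to the isomeric brGDGT-1b. Extract at about 3 ppm, because your target's second carbon-13 peak falls roughly 9 ppm short of brGDGT-1a at 1022.010.

The timing has only a narrow basis, and mats may give different splitting. Before fixing the schedule, have a known brGMGT-containing extract run in normal and reversed phase, compare the patterns and measure the local delay.

For each jar, combine both verified peaks across their proton, ammonium and sodium adducts, then normalise to your standard. This compares temperatures, but true ratios between lipids need response factors.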